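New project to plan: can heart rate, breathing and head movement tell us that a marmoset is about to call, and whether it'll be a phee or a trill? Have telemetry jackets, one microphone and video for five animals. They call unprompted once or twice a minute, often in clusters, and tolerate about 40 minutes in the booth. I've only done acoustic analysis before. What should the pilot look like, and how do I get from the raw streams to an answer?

Start with two jacket-habituated animals for five 30-minute sessions each, giving roughly 150 to 300 calls apiece. Breathing is your likeliest predictor, so check that the jackets resolve individual breaths. Record continuously, and synchronise everything with a shared pulse, beep and LED at both ends. Isolated marmosets mostly produce phees, so trills may require a visible partner and a second microphone.

Label calls, then extract heartbeat intervals, breathing phase and amplitude, and head speed using DeepLabCut. Every half second, take the preceding two seconds and label what comes next (phee, trill or nothing) within, say, one, two and five seconds. Selecting windows backwards from calls underrepresents times when the same state led to nothing, and can make slow signals like heart rate seem predictive far ahead.

Fit logistic regression for call versus silence, then phee versus trill, holding out whole sessions with natural class frequencies. Claim prediction only at horizons where adding the signals improves log loss over call history alone (last call type and time since), since clustering itself predicts calling. If it does, extend to all five.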